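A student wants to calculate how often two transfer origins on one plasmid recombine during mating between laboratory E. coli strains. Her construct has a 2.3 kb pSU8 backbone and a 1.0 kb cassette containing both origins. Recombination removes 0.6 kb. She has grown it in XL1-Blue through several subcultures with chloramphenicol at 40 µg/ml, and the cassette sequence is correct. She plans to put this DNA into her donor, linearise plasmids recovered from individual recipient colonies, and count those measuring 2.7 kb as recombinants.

**Question 1. Why might her scoring rule give the wrong frequency?**

It assumes that the backbone has kept its length. XL1-Blue contains IS10, and paired transfer origins can make this vector susceptible to acquiring it under selection. Chloramphenicol, even at 25 µg/ml, can favour insertion between the cat promoter and coding sequence, probably because the element's outward-facing promoters improve resistance. Higher doses and repeated subculture favour that form.

The observed size then equals the designed size plus 1.3 kb. Her parent would measure 4.6 kb instead of 3.3 kb, and its recombinants would measure 4.0 kb. She would miss those recombinants, and cassette sequencing would give no warning.

**Question 2. What should she check before counting?**

She should separate cassette from backbone with enzymes that leave IS10 uncut, running her earliest DNA alongside. A normal cassette with a 3.6 kb backbone is the warning sign, and an accompanying 2.3 kb band means the preparation is mixed. PCR across the cat promoter, followed by sequencing, confirms the event if it reveals IS10 with a 9 bp duplication at its flanks.

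**Question 3. How can she obtain a trustworthy estimate?**

Above all, she should start from an unaffected clone and select at about 10 µg/ml in all plates and broth from transformation onwards. She should verify that plasmid-free hosts are suppressed, increasing the dose only if necessary. She should also limit subcultures, save reference DNA and consider verified IS10-free strains.

The dose advice rests on few comparisons. She can test it by diluting parallel cultures 1:1000 daily for six days at 10 and 40 µg/ml, comparing daily minipreps with the reference DNA and a stable plasmid.

Finally, she should size both fragments after mating, since mild selection is no guarantee. Using verified donors, she divides the number of recipient clones with the shortened cassette by the total scored.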